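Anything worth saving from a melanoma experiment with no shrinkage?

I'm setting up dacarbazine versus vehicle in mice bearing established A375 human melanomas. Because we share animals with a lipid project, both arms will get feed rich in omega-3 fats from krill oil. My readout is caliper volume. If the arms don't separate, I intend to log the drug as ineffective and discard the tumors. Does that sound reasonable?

Best answer: Look inside them first, given that feed. In nude mice eating fish oil, established FaDu carcinomas treated with the ACOX1 inhibitor 10,12-tricosadiynoic acid show fewer non-necrotic cancer cells in sections, yet no detectable size change. Your melanoma and drug may or may not follow suit, but if they do, you'd be discarding the evidence.

At your planned harvest, take each tumor's weight before and after slicing and draining it. Fix it and prepare one whole hematoxylin and eosin section. Without knowing the arm, score cancer cell density and the viable fraction, which is living cancer area over total tissue area. Count necrosis in the total and omit tears.

Get new sections if a difference goes along with tearing. If intact sections still show it, verify it at several depths with a cancer cell stain. Pan-keratin serves for FaDu, but melanoma needs its own marker, such as SOX10.

Stick with volume if the arms match in drained fluid, density and viable fraction. If they don't, report viable cancer content too.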